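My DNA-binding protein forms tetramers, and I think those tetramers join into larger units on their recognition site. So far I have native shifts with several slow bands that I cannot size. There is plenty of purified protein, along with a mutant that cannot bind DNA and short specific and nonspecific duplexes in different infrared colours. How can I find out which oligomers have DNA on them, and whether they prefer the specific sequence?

A short duplex can remain with a mildly glutaraldehyde-fixed oligomer throughout cold SDS-PAGE, even though the fixative reacts poorly with double-stranded DNA. One lane can thus show each assembly's size and its cargo, whereas native mobility mixes size with charge and shape.

This is known for human and mouse p53, so test your protein first by running fixed complex beside unfixed complex and free probe.

1. Screen 0.01–0.5% fresh glutaraldehyde and pick a low level that preserves tetramers.
2. Combine both duplexes (250 ng total at most) with no more than 2.5 µg protein in 50 µl. Allow 15 minutes at 25°C, followed by 20 minutes of fixation.
3. Load in SDS buffer, unheated, on a 4–12% MOPS gel. Run at 4°C and 150 V for about 3.5 hours.
4. Record both colours, stain the protein, and align the images.

Score binding by dye, since protein alone can form a ladder. Your mutant should give bands without fluorescence. Nonspecific DNA may label single tetramers too, so judge preference from competition and the higher bands.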